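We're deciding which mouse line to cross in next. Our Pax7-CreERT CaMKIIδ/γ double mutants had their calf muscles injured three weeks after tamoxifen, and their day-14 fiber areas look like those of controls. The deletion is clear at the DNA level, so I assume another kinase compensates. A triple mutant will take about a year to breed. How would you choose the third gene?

Hold off on breeding, because your double mutants may have repaired their muscle using leftover CaMKII. Early evidence suggests it lasts at least three months in quiescent satellite cells, which you can check by blotting freshly isolated ones. Extra waiting may not remove it, whereas a cycle of regeneration should.

Repeat the experiment with Cre-only controls, treating everyone alike. Start tamoxifen in four-week-old mice, giving six daily doses and then one weekly. Eight weeks after starting, stop dosing and inject the gastrocnemius with cardiotoxin. Let it rebuild for another eight weeks.

Next, use separate animals to blot myoblasts from that muscle against controls and to record fiber size and Pax7-positive cell numbers. If CaMKII remains, check for fibroblasts and unrecombined cells. Only when it is gone should you reinjure the same muscle in the rest and measure complete sections 14 days later.

Allow six to eight mice per group, as fibers may be only 10 to 15 percent smaller. Pursue compensation if your confidence interval excludes a deficit that large despite verified depletion.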